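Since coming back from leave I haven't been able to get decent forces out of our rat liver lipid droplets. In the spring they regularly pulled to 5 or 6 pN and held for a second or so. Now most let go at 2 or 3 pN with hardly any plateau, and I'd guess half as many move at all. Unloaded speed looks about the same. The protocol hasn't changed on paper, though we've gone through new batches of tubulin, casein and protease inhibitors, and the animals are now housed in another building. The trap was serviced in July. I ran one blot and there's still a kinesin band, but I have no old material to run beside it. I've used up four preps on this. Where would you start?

I'd start with the rats' feeding state. Fasting reduces kinesin on liver droplets, and fewer motors would explain weaker, briefer pulls and fewer movers at normal speed. Check the new building's light cycle, chow and food access, then match your spring harvest time relative to lights-on.

Next come proteolysis, which your lone blot can't exclude, and poorer casein or tubulin. Trap miscalibration could lower forces, but wouldn't explain fewer movers.

Before another prep, recalibrate and run purified kinesin beads with your current reagents. Stalls of 5 to 6 pN point back to the droplets. If they're weak, swap in borrowed casein and tubulin separately.

Then split one well-fed rat's liver between current and known good inhibitors. If both recover, feeding was the likely culprit. Freeze some as a blot reference.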